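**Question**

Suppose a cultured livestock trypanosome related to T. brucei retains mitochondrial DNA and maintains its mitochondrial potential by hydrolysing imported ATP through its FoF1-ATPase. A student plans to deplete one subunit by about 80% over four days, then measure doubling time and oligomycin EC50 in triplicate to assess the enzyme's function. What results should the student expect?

**Model answer**

A partial loss is being assessed through whole-cell performance. If performance needs only a minority of the normal activity, it changes little until depletion is nearly complete. Mice can likewise behave normally when many neurons in a brain region lack a receptor, possibly because their neighbours suffice.

The remaining fifth of the subunit may be enough here. Bloodstream T. brucei can grow normally with less, and its oligomycin EC50 falls only about twofold. I would suspect normal growth and a marginal shift, inviting the false conclusion that the enzyme is unharmed.

The student should also inhibit the ADP/ATP carrier supplying the enzyme. In T. brucei, limited evidence shows that carboxyatractyloside gives shifts of tenfold or more, by an unproven mechanism. To test whether this transfers, titrate both drugs on induced, uninduced and parental cells, using ten threefold steps and up to millimolar carboxyatractyloside. Confirm complex loss by blue native immunoblot, and adopt the drug whose shift most clearly exceeds replicate variation.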